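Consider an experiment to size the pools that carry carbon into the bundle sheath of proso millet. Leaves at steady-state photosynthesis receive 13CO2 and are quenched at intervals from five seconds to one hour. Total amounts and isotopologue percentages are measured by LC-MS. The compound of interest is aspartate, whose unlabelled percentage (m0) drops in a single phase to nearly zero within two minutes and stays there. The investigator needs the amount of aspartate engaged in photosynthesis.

Use the plateau directly, and calculate active aspartate as total aspartate × (100 − plateau m0)/100. Do this for each late replicate, then report the mean and its confidence interval. The answer will be close to the whole pool.

A plateau misleads when it combines a rapidly labelled photosynthetic pool with another that takes up label over many minutes. Malate in C4 leaves probably behaves this way, so its plateau gives only an upper bound. Its active percentage is estimated by regressing malate m0 on aspartate m0 across individual samples from the first 20 s and subtracting the intercept from 100. Evidence on the size of that discrepancy is mixed, and anyone measuring malate should compare both figures in their own leaves.

Here the target is aspartate, and virtually all of it labels in one fast phase. Almost nothing remains unlabelled after two minutes, which leaves no room for a slow pool to inflate the later readings. The ordinary calculation therefore needs no adjustment.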